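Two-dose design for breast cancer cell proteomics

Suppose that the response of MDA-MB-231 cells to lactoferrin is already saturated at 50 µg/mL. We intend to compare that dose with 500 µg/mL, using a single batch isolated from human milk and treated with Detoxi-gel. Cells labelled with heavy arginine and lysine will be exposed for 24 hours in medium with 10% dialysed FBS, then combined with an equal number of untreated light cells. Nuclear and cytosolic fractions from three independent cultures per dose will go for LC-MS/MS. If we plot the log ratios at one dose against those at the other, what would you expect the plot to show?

Each ratio reports heavy peptide from treated cells relative to light peptide from any source. If lactoferrin's effect is saturated, a systematic difference between doses needs something else that continues to rise with the amount added.

Lipopolysaccharide is a candidate, because lactoferrin binds it and Detoxi-gel may leave some behind. As a rough illustration, a residue of 1–10 ng per mg would deliver 0.5–5 ng/mL at the higher dose. That could stimulate monocytes, but MDA-MB-231 cells are much less sensitive, and broad proteome changes would probably need far heavier contamination. A substantial extra inflammatory response is therefore unlikely.

The added lactoferrin is itself human and unlabelled. Any that remains bound or internalised will count as light, making lactoferrin appear decreased by treatment, especially at 500 µg/mL. This affects that protein and any accompanying milk proteins, leaving other ratios intact.

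With no response at all, the plot would be a cloud at the origin, perhaps stretched diagonally by differences between the heavy and light cultures shared at both doses. These are usually small with complete labelling, and an untreated heavy-to-light mixture would identify them.

The expected plot has most proteins near the origin and responsive proteins along the identity line, with a slope near one and no tenfold amplification. Measurement noise will weaken the correlation and can flatten an ordinary regression slightly. Lactoferrin itself, if quantified, should be excluded as an exogenous outlier.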